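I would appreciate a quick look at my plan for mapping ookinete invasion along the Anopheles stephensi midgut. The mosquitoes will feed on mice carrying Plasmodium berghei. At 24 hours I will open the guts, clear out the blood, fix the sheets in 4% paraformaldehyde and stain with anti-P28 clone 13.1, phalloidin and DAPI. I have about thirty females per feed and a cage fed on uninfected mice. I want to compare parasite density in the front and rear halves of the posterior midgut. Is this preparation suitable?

Yes, go ahead with fixed sheets. They become a problem when the antibody cannot recognise its target after fixation, as apparently happens with the anti-Pfs25 clone 32F71 on Plasmodium falciparum ookinetes. Infected guts can then look empty. You are detecting P28 on Plasmodium berghei with 13.1, which is routinely used on paraformaldehyde-fixed midguts, so there is no reason to move to unfixed tissue or serial sections.

Keep track of the anterior end as you open each gut, and remove the blood gently to avoid tearing the epithelium. Fix, permeabilise, block and stain as usual, processing the uninfected guts in parallel to judge background.

Collect confocal stacks through the full thickness of each sheet. Use the actin and nuclear signals to separate ookinetes lying on the luminal face from those inside or beneath the cells. Define the boundary between the halves before counting, and divide each count by the area examined. Compare the halves within each mosquito, and repeat over independent feeds, since parasite loads vary widely.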